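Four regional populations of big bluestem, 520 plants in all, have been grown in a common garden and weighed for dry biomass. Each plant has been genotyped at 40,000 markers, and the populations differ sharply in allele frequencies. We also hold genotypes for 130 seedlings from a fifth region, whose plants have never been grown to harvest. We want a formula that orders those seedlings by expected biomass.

The usual model includes fixed population effects or principal components (PCs), but these can spoil the seedlings' ranking. To see why, consider how biomass arises.

With centered genotypes Z and many small, independent allele effects a, genetic values are u = Za. Biomass, adjusted for blocks, is then

y = μ + u + e, with Var(u) = Gσ² and G proportional to ZZ′.

Conditioning seedlings (s) on training plants (t) gives

ûₛ = Gₛₜ(Gₜₜ + λI)⁻¹(y − μ̂),

where λ is the residual variance divided by σ². This is genomic BLUP. Rank on ûₛ.

Population means also depend on a, so their differences plausibly inform us about alleles segregating among the seedlings. A fixed population factor absorbs that information and usually costs some accuracy. Fixed PC slopes escape shrinkage by λ and can occasionally extrapolate very badly. Therefore keep μ as the only fixed effect.

Evidence across labs is mixed, so check by omitting each population in turn and correlating predictions with biomass within it. Compare mean and worst losses, and switch only for consistent gains. Random folds hide the damage because every population remains in training.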